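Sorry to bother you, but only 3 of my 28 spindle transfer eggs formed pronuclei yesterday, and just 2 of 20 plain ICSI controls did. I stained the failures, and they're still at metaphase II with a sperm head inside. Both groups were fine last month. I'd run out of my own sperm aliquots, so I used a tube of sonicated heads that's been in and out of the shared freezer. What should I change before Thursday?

Change the sperm. Those heads have most likely lost their ability to activate the egg. A head inside an egg still at metaphase II means that delivery worked but activation failed, and the equally poor controls point away from your spindle transfer. Sonication damages the membranes, and repeated thawing can then deplete or inactivate PLC zeta, the sperm's activating factor.

Assuming these are mouse eggs, collect fresh cauda epididymal sperm on Thursday from a proven male. Let them disperse for 15 to 30 minutes at 37°C, then remove the tails with piezo pulses, a few at a time, just before injection. Freeze the surplus by your previous method in single-use aliquots, in your own box at minus 80°C.

If you can spare eggs beforehand, inject about ten with fresh heads and ten with the shared ones, and put another ten, uninjected, into 5 to 10 mM strontium chloride in calcium-free CZB for one to two hours. Look for second polar bodies at about two hours and pronuclei at five to six. If only the shared heads fail, you have your answer. If both sperm groups fail but strontium works, replace the PVP and sperm medium and shorten the wait before injection. If strontium fails too, check the culture medium, incubator and egg timing, aiming to collect 13 to 15 hours after hCG.

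Have strontium ready on Thursday as well. If you can't get better sperm, let the injected eggs recover for about 30 minutes, treat them for an hour, then wash well. It can also rescue eggs showing no second polar body at two to three hours, though you should record those separately. Leave out the cytochalasin used in cloning protocols, since retaining the second polar body would make them triploid. Keep only zygotes with two pronuclei and a second polar body. Strontium won't repair DNA damaged by repeated thawing, so use fresh sperm for any embryos you plan to transfer.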